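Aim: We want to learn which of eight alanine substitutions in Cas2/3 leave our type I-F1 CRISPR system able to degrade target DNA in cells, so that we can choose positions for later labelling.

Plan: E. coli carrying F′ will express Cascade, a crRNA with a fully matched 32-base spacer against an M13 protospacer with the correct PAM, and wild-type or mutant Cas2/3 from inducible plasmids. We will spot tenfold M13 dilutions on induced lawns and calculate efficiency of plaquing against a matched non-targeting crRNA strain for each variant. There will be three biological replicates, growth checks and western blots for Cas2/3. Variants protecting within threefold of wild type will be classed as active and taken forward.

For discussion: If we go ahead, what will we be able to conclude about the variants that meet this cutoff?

A plaque forms only if M13 replicates and spreads well enough to slow growth visibly in a patch of lawn. Destroying its DNA will prevent that, but so could anything that holds back phage production, particularly as M13 plaques are turbid to begin with.

Loss of F′, poor pilus expression or a toxic variant could all look like protection. Our matched non-targeting strains and growth checks deal with those, and the westerns will show whether a variant is simply missing.

What those controls leave open is Cascade binding. With a fully matched spacer and the correct PAM, Cascade can form a stable R-loop on the double-stranded replicative form without any cutting. Depending on where it sits, it could obstruct transcription or rolling circle replication, and induced expression should supply plenty of complex for the few genomes present early in infection. A Cas2/3 variant that docks but cannot cut might even strengthen the block. This protection would vanish with the non-targeting crRNA, just as protection by degradation would. A well-expressed but catalytically dead variant could therefore fall within threefold of wild type, especially if both push plaques below our detection limit.

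We cannot tell in advance whether binding is enough at this protospacer, but the risk is substantial, and we can be sure the present controls would not reveal it. As planned, we could conclude only that passing variants permit spacer-dependent protection against M13. We could not yet say that they degrade DNA.

We should therefore first run wild type beside an HD nuclease-dead Cas2/3, using the same spacer and induction. If the dead enzyme restores plaquing to near the non-targeting level, we can screen all eight and reasonably read protection as retained nuclease function. If it still protects, we should choose our labelling positions by measuring loss of pre-existing target DNA after induction, against that same dead control.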